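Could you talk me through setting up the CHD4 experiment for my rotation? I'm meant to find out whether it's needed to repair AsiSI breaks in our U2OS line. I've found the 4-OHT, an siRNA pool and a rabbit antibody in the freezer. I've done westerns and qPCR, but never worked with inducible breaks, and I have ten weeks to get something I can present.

I'd knock down CHD4, induce breaks and follow their repair by qPCR. First ask whether your line is AID-DIvA, in which auxin degrades AsiSI. Ordinary DIvA cells keep recutting, which confounds repair measurements, so request the AID version if needed.

1. In weeks 1 and 2, confirm that 300 nM 4-OHT for four hours induces γH2AX. Order published primers spanning two or three efficiently cut sites and an uncut control locus.
2. In weeks 3 and 4, transfect 20 nM CHD4 or non-targeting siRNA with RNAiMAX and blot at 72 hours. CHD4 is over 200 kDa, so use a 6% gel and wet transfer. Losing the band also validates your antibody for westerns.
3. In weeks 5 to 8, run three independent experiments. Induce, wash, add 500 µg/mL auxin, and collect genomic DNA before induction and at 0, 1, 4 and 8 hours after auxin, freezing crosslinked cells alongside. Signal falls with cutting and recovers with repair. Include a DNA-PK inhibitor as a positive control.
4. In weeks 9 and 10, confirm any effect with individual siRNAs and check the cell cycle, which CHD4 loss can disturb. If repair looks normal, residual CHD4 may still be reaching the breaks despite a convincing blot. Check by ChIP-qPCR beside the cuts in your frozen knockdown and control samples, using a ChIP-grade antibody and IgG control. Unless CHD4 stays near background throughout, report "repair was unchanged at the depletion achieved".

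Often only 10 to 30% of copies are cut, so run triplicate wells and compare recovery against each condition's initial cutting. If you can't get AID cells, compare RAD51 and 53BP1 foci, presenting that as repair factor recruitment.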